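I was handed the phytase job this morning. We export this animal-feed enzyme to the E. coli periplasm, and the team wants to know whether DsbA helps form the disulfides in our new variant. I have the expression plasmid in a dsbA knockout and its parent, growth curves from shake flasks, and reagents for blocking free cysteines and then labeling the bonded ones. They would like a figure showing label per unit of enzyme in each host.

Ordinarily I would compare matched flasks, but air can let disulfides form without DsbA, making a real substrate look independent. So I'll also grow both hosts from dilute inocula in brim-full, tightly closed screw-cap tubes, quenching in cold TCA the moment I open them. I'll divide parent by knockout label per enzyme, separately for tubes and flasks. A gap that widens in tubes would indicate dependence that aeration conceals, though it wouldn't prove a need in air. I don't know whether this variant behaves that way, so I'll use native OmpA to check my setup.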